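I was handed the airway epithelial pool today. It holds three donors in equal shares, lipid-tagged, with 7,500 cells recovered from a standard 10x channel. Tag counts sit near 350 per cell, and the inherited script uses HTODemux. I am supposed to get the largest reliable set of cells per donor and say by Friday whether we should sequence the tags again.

More reads could backfire, since HTODemux and GMM-Demux can increasingly miscall singlets as doublets past an optimum. We already exceed 100 counts, so I'll use demux_tags or deMULTIplex2 and consider resequencing only if tags are noisy. First I'll compare calls with loading: 0.8% per thousand cells gives 6%, and two thirds of pairs mix donors, so I expect 4%. Evidence is thin, so I'll downsample to see whether doublets track depth. After switching, I'll check for missing doublets (hashSolo, lowered-threshold hashedDrops) and excess unassigned cells (default hashedDrops).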